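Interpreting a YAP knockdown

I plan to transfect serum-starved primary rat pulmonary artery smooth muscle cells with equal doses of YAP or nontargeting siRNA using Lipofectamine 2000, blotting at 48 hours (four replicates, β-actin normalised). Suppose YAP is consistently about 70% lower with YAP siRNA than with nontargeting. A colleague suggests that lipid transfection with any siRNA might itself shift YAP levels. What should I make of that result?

A consistent 70% reduction against nontargeting siRNA indicates that your YAP siRNA is working, leaving about 30% of the control protein level at 48 hours.

Your colleague is right that transfection can stress primary cells, and YAP responds to stress and cell density. To explain your result, though, that effect would have to be much stronger in the YAP siRNA wells. Both groups receive the same lipid, siRNA dose, starvation and timing, so a sequence-independent effect applies to both. If transfection alone lowered YAP by 20%, for example, the two groups would sit at 80% and 24% of untreated cells, which is still a 70% knockdown. Untransfected cells would tell you whether the procedure moves the baseline, but you don't need them for this comparison.

The knockdown reading holds. Report it as an approximately 70% reduction in β-actin-normalised YAP relative to nontargeting siRNA, with the spread across your four replicates, and use the same control for the downstream experiments.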